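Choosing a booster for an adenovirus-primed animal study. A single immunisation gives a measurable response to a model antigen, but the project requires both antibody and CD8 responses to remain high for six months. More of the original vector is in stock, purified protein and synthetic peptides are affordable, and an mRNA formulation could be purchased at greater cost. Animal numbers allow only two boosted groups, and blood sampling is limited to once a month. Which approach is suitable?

I'd boost one group with mRNA and the other with protein plus a CD8-promoting adjuvant. The mRNA is the best bet for keeping both responses high, because it drives strong antibody and class I presentation and is unaffected by anti-adenovirus immunity. Protein tests whether a cheaper option is good enough.

Assuming mice, I'd boost about eight weeks after priming, once the response has settled into memory:

- For mRNA, give 1 to 5 µg intramuscularly in lipid nanoparticles, encoding the same antigen as the prime. Check that it is supplied formulated, and avoid refreezing it.
- For protein, give 10 to 50 µg subcutaneously with about 50 µg poly(I:C). Expect good antibody but a less certain CD8 boost. Alum alone would do little for CD8 cells.

If mRNA is too expensive, replace it with protein plus a long peptide spanning the dominant CD8 epitope, again with poly(I:C). Peptides alone are suitable only when antibody doesn't matter. More of the original vector is my last choice, as neutralising antibodies blunt the boost, although it is a reasonable comparator if you need to show that switching platforms helps.

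Bleed just before boosting and allocate animals so that starting responses are balanced, then sample monthly for six months after the boost. You will miss the CD8 peak, but durability is your question. Around 100 µl, within your approved limits, provides both plasma for ELISA and cells for tetramer staining. Freeze the plasma and titrate all time points together against one reference pool.

Keep a few prime-only animals if numbers permit, because adenoviral responses can persist well unboosted. Otherwise you can compare the boosters but cannot say how much either added. Define what counts as high beforehand, and finish with intracellular cytokine staining on spleen to confirm that the CD8 cells still function.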